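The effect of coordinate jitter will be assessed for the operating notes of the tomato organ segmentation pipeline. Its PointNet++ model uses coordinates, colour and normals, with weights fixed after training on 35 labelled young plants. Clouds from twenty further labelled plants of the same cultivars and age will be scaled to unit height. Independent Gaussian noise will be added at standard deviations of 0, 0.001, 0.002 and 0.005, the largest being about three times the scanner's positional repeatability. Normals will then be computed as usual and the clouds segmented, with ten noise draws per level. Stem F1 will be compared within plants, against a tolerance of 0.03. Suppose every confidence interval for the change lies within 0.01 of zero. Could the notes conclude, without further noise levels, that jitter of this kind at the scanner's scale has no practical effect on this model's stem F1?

A finding of no practical effect requires intervals narrow enough to exclude an effect that matters. Here every interval lies within 0.01 of zero, against a tolerance of 0.03, so the result would be positive evidence of stability. Comparing each plant with itself removes differences in baseline difficulty, and ten draws per level reduce the influence of lucky noise. The twenty plants are the independent units, and none was used in training.

A robustness test can mislead if the perturbation never reaches the features the model relies on. Normals carried over from clean clouds would preserve local geometry that real jitter would disturb, particularly on thin stems. In this design they are computed after the noise is added, so the disturbance passes through the pipeline as it would in use. Colour remains intact and may help the model withstand the noise, but colour is also available in normal operation, and the claim concerns coordinate jitter alone.

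Does the tested range cover the scanner? Scaling to unit height means that a given noise level represents different physical distances on different plants. These plants are of the same age, however, and the largest level is about three times the scanner's repeatability, which leaves room for ordinary variation in height. The two smaller nonzero levels lie on either side of that repeatability. Stronger noise would eventually degrade the segmentation, but locating that point would answer a question the notes do not ask.

Real scans may also contain correlated distortions, missing points or registration errors, and older plants may present different geometry. The proposed wording already confines itself to jitter of this kind and to this model's stem F1, evaluated on the cultivars and age for which it was trained. Those untested conditions therefore do not weaken it.

The conclusion is well supported, and no further noise levels are needed. The notes can state that, for such plants, independent Gaussian jitter at the scanner's scale has no practical effect on this model's stem F1.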